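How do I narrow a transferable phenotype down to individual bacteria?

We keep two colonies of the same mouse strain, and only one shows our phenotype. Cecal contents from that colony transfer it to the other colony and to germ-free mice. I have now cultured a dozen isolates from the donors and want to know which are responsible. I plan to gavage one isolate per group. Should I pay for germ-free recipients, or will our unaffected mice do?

Best answer: Your transfers worked by delivering a whole community, so any causal organism arrived with whatever partners it needs. A lone isolate must find both room and partners in the recipient. Germ-free mice have no partners to offer, and your unaffected colony may lack the right ones, so either can make a real driver look inert.

Screen in mice from the affected colony after an antibiotic has abolished their phenotype. The partners may survive or regrow there.

1. Pilot drugs to find one that removes the phenotype and depletes your candidates while sparing part of the community. Start with vancomycin at 0.25 g/L in drinking water for two weeks. Check by sequencing, since removing the partners could hide a driver.
2. Confirm that the phenotype stays away after withdrawal for the length of your assay.
3. Stop the drug and gavage one isolate per group daily for eight days. Each day, pellet 10 mL of a 48-hour anaerobic culture, resuspend in 1 mL of saline, and give 200 µL per mouse. Then begin the assay.
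4. Take all controls from the affected colony. Give saline to untreated mice for the full phenotype and to treated mice for the baseline. Give other treated mice an unrelated commensal to test specificity, or the pooled isolates to test your collection.
5. Calculate the fraction restored as (isolate − baseline) / (untreated − baseline). Sequence feces to see whether the community also shifts back.
6. Only then try the hits in germ-free and unaffected mice. Failure there suggests dependence on context and does not cancel a hit.

The evidence for this design is limited and does not cleanly separate missing partners from poor engraftment, so check colonization. If no drug suppresses the phenotype durably, test pools and leave-one-out mixtures in unaffected mice, and regard single-isolate negatives as inconclusive.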